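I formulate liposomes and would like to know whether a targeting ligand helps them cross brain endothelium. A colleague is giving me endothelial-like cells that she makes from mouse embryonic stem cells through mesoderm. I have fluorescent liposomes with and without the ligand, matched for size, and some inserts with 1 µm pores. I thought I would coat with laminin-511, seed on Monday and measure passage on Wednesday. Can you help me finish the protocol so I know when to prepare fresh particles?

Prepare the particles for the following Monday or Tuesday. A Wednesday assay would suit many human stem-cell models, but these mouse cells need roughly seven days to close up. Passage through gaps could hide any benefit from your ligand.

Change the coating too. Use 80 µg/mL collagen IV with 20 µg/mL fibronectin, which should about double the resistance you would get on laminin-511.

Plate 1 × 10⁶ cells/cm² and give them fresh medium with 10 µM retinoic acid daily, including the weekend. At each feed, measure resistance, subtract a blank insert and multiply by area. Don't be discouraged by low midweek numbers. Dose once the readings flatten, somewhere in days 5–10.

Take 300 Ω·cm² as a starting cutoff. It comes from antibody assays on one line, so check that your untargeted liposomes barely cross.

For both formulations, divide the accumulation rate below the insert by area and starting concentration to get Papp. Measure cell-free inserts too, since filters can retain particles, and calculate 1/Pe = 1/Papp − 1/Pblank. Confirm that the dye stays with the liposomes.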